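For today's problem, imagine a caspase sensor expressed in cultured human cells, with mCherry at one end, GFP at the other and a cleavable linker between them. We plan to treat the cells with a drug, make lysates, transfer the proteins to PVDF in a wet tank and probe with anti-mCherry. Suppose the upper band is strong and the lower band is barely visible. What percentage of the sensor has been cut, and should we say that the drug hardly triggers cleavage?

You will want to call the product signal P and the uncleaved signal U, and work out P/(P + U). Think about what that assumes. Both species must be recovered equally, and both must give the same signal per molecule.

There is a system where the answer depends heavily on which half you probe. With mCherry–YFP protease reporters in virus particle lysates, anti-mCherry gives a several-fold lower cleaved fraction than anti-GFP. Imaging mCherry release from permeabilized particles, which involves no transfer, fits the higher figure better. Free mCherry is probably under-detected, perhaps through poorer transfer or weaker antibody binding.

That is known for one reporter design and one antibody pair, with semi-dry transfer to nitrocellulose. Whether it carries over to our sensor, our lysates or our wet tank isn't established, so we check, and we borrow no correction factor.

First, and most important, load one partly cleaved sample in two lanes. Second, probe one for mCherry and the other for GFP. Third, take unsaturated exposures and calculate P/(P + U) within each lane. Fourth, compare them. One cut makes one of each fragment, so a much lower mCherry value means that our system has the discrepancy too. Agreement would still leave open that both fragments are under-detected.

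Fifth, read the GFP blot alongside a measurement of cleavage that needs no transfer. Choose one that suits this sensor. The particle release assay works because an anchor holds uncut molecules inside, and our sensor has no such anchor.

You can still use the mCherry ratio to follow broad trends across drug doses blotted alike, while treating it as a possible large underestimate of the amount cut. So write down no percentage from that faint band, and judge the drug once the GFP lane and the transfer-free measurement are in front of you.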